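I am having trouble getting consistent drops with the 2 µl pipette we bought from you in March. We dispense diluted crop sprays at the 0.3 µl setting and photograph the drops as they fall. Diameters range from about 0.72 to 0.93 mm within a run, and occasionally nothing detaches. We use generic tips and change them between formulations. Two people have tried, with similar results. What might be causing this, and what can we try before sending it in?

The likeliest cause is that 0.3 µl drops are too light to fall cleanly from an ordinary tip. They should measure 0.83 mm, and your range corresponds to about 0.20 to 0.42 µl, which fits liquid staying behind on one stroke and joining the next. Poor tip fit comes next, then a leaking seal.

1. Film the tip while dispensing. If liquid clings or creeps up the outside, use a fresh low-retention tip for each drop, immerse it only 1 to 2 mm and keep the plunger stroke consistent. Look for bubbles in the largest drops too, since sprays containing surfactant can trap air, which adds diameter without adding liquid.
2. Compare your generic tips with the recommended ones, using ten drops each of water and spray. Improvement with both liquids points to fit, while scatter only with spray points to wetting or bubbles.
3. Check for leaks by holding 2 µl of water in the tip vertically for 20 seconds. A growing bead suggests a bad fit or seal.
4. If you have a microbalance, weigh ten water deliveries at both 2 and 0.3 µl, touching off into water and limiting evaporation. Expect about 2 and 0.3 mg each.

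Send it in if it leaks or misses specification with the recommended tips. If it passes, a piezo or valve dispenser is the dependable way to make falling drops this small. Meanwhile, use your photographs to keep only bubble-free drops within a preset range, such as 0.80 to 0.86 mm.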